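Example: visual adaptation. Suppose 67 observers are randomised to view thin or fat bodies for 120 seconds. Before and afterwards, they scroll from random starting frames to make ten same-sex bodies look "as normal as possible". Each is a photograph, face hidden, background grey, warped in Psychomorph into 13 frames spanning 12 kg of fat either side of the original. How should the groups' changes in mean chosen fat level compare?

Prolonged viewing of one body size shifts the perceived norm towards that size. After thin bodies, a test body looks fatter than before, so the observer removes fat to make it look normal. After fat bodies, the observer adds fat.

Warping artefacts could interfere if observers simply searched for the unaltered photograph. To erase the effect, however, those artefacts would have to identify the original among its nearest neighbours. Thirteen frames across 24 kg give steps of 2 kg, so adjacent frames differ only slightly in outline. Hidden faces and grey backgrounds remove the most obvious distortion cues. Any artefacts should mainly affect the extremes and be the same in both groups, perhaps shrinking the shifts without reversing them.

Decay is another possibility, since ten adjustments might take roughly a minute or two, comparable to the adaptation period. Without top-up exposure, later trials may show a weaker effect, but it would have to vanish almost immediately to disappear from the mean. Two minutes of adaptation should outlast that. The scale is also unlikely to saturate, because a shift of roughly one frame is small against six available in either direction, and averaging ten settings resolves fractions of a frame.

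The groups should therefore diverge. Mean chosen fat level should fall after viewing thin bodies and rise after viewing fat bodies, giving a more positive change in the fat-adapted group. The two shifts need not be equal in size.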